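Reading quickly, I'd have said that whatever antibacterial power honey loses to catalase must be peroxide, since that is what the enzyme destroys. But catalase can also ease inhibition by honey's methylglyoxal, so the difference can contain some of each.

Mirin sets a similar trap. It inhibits a DNA-degrading enzyme, so reversed replication forks that appear under it look like forks spared from degradation. Yet it also alters a rival pathway, possibly creating additional reversed forks. Both subtractions risk putting two effects under one heading.

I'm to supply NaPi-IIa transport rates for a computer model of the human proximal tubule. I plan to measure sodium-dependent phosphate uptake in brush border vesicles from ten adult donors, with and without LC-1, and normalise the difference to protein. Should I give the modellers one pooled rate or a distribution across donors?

Either summary would inherit whatever is inside that difference. LC-1 stands where catalase and mirin do, and the hidden contribution is NaPi-IIb/c, because the drug blocks all three SLC34 transporters. I'd be handing NaPi-IIa an extra 20–40% or so of total sodium-dependent uptake, and the model would exaggerate the effect of losing it. Even the donor spread would mix transporters.

So I'll add selective BAY-767, titrate both drugs from 1 nM to 100 µM, and run them beside vehicle in triplicate, subtracting KCl blanks. Then I'll send three rates for each donor: vehicle minus BAY-767 for NaPi-IIa, BAY-767 minus LC-1 for NaPi-IIb/c, and LC-1-resistant uptake for non-SLC34 transport.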